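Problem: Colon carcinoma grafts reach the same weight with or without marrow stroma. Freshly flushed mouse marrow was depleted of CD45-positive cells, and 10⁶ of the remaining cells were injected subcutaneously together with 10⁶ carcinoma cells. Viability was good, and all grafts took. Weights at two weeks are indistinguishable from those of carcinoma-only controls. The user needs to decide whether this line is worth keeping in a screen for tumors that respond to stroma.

Cut the stromal dose to 10⁵ cells, keeping 10⁶ carcinoma cells, before changing anything else. Suppression can be distinct at a stroma-to-tumor ratio of 0.1, marginal at 1, and undetectable at 2, for reasons that remain unproven. Adding stroma could therefore make you discard a responsive line. Injecting fewer carcinoma cells also moves the ratio the wrong way.

This pattern rests on limited melanoma work, and reports from other laboratories are mixed, so check it in your line with a fresh titration. Run ratios of 0, 0.1, 1, and 2 with about twelve mice each, and consider adding 0.03. Name 0.1 against 0 as the primary comparison, and weigh tumors at about two weeks.

If a dose works, confirm it with a new isolation, alongside an equal number of CD45-positive cells as a specificity control. Further purification or expansion can wait until then. If none works, list the line as showing no response at the doses tested, and record those doses.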